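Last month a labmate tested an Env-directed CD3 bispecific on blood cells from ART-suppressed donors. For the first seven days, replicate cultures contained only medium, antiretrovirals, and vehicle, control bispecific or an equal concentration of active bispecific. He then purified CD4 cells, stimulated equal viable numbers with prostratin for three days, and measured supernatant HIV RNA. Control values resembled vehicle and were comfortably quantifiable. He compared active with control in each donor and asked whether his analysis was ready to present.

His comparison is appropriate. Extra care is needed when cells receive a PKC agonist during the treatment week and are later stimulated again. That first exposure can lower the second response in some donors, which may conceal a bispecific's benefit even against a matched control. Such experiments need vehicle and agonist-only pretreatments for each donor to make sense of a null.

Here the cells first met prostratin after purification, as the readout stimulus. There was no earlier agonist exposure to deplete or desensitize responsive cells, so he needs neither an agonist-only pretreatment nor a grouping of donors by its effect. The agreement between control and vehicle also gives no sign that CD3 engagement alone shifted the readout.

He should go ahead with 100 × (1 − active/control), using replicate medians and a rank test, and show each donor alongside the overall summary. A null means no detectable reduction under these conditions. Any decrease should be described as lower inducible RNA, since this measurement does not directly demonstrate that infected cells died.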